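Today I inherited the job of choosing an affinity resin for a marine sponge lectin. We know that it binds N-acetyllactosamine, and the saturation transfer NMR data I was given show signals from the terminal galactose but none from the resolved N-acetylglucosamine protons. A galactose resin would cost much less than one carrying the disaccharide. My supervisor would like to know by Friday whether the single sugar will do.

Buying the cheap resin amounts to deleting a residue, and nobody has tried that deletion. The spectrum only tells me which resolved, nonexchangeable protons sit near the protein. N-acetylglucosamine could be hydrogen bonding through a hydroxyl, or touching where its signals overlap, and even silence at the linkage would not exclude this. Losing just 1.4 kcal/mol would weaken binding about tenfold, which might let the lectin run straight through the column.

I cannot say how likely that is, so I will make three samples. They will contain N-acetyllactosamine, its β1,3 isomer lacto-N-biose, and methyl β-galactoside, each at 2 mM with 30 µM lectin. All will get 2 s saturation at 288 K.

If all three respond, galactose suffices, and I will compare affinities before ordering. If only the isomer fails, I will suspect a clash, and galactose remains a candidate. If the glycoside fails, the second sugar probably contributes, and the isomer will tell me whether linkage matters too. I would then note no detectable galactoside binding at 2 mM, check by competition and favour the disaccharide resin.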